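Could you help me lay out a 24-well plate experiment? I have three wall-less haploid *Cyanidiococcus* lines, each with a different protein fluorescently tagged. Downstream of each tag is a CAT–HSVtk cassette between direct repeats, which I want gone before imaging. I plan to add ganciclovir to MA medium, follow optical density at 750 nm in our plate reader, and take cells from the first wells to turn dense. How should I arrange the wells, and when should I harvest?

A well's optical density sums the light scattered by all its cells, whether or not they carry the cassette. Recombination between the repeats is rare, so a rising curve identifies recombinants only if the drug has stopped the other cells. Ganciclovir does that in *Galdieria*, but it barely slows CAT–HSVtk *Cyanidiococcus*. Your first dense wells would contain mostly unchanged cells.

The essential change is to use 5-fluoro-2′-deoxyuridine (5-FdU), sold as floxuridine. HSVtk turns it into the lethal thymidylate synthase inhibitor 5-FdUMP.

1. Give each line its own plate, with two rows of tagged cells and two rows of wild type, all in MA without chloramphenicol.
2. Dose the six columns with 0, 2.5, 5, 10, 20 and 40 µg/mL 5-FdU. The expected working dose is 10 µg/mL, but that rests on one haploid background, so let the series check it for yours.
3. Keep the plates humidified, since evaporation over three weeks would concentrate the medium.
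4. On day 7, find a column where most tagged cells have died and wild type is alive. Use the microscope as well as the reader, because dead cells can still scatter light. Should every dose give only slower growth, test a different HSVtk substrate before redesigning your constructs.
5. Return the plates to the incubator. The wells you want will stay flat for a long time and then recover at around day 21. Harvest those.
6. Isolate clones from the recovered wells. Look for an excision-sized PCR product across the locus and no product with cassette-specific primers.
7. Check that chloramphenicol once again prevents their growth. A cell with a mutated kinase could also repopulate a well, and the reader cannot distinguish it from a true recombinant.

Image only clones that pass both the PCR and the sensitivity test.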